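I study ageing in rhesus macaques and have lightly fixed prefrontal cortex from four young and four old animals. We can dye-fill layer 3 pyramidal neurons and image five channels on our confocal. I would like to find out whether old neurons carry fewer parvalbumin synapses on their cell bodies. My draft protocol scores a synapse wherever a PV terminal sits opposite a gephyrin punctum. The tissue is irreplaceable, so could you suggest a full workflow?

Define each synapse by its presynaptic markers and GABA-A receptors, and measure gephyrin as a separate outcome. In mouse neocortex, roughly a fifth to a third of genuine somatic inhibitory synapses have no detectable gephyrin, and those that have it tend to have much larger boutons. If macaques are similar, your draft would miss small synapses and could mistake an age-related fall in gephyrin for disconnection.

1. Use your five channels for the fill, PV, VGAT, the GABA-A receptor α1 subunit and gephyrin.
2. Reconstruct the soma with the gephyrin channel switched off, and list every touching bouton positive for both PV and VGAT. Repeat at several minimum sizes, since a strict cutoff preferentially removes gephyrin-negative boutons.
3. Accept a bouton as a synapse when α1 lies between it and that soma. Touch alone would include terminals that serve neighbouring cells. This confocal criterion needs validation, so shift the receptor channel to estimate chance pairing and choose your distance limit accordingly.
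4. Switch gephyrin on, inspect every plane through each contact, and mark it detected or undetected. Do not adjust thresholds to make every bouton pair up.
5. Look at nearby dendritic synapses at the same depth. Strong gephyrin there argues against failed staining.
6. Report appositions, receptor-confirmed synapses and the gephyrin-positive fraction for each cell and monkey. Avoid a fixed correction factor, because the fraction varies with cell and method.

Fewer confirmed synapses in old animals would support synapse loss. A steady count with a lower positive fraction would point to altered gephyrin, without showing that those synapses are silent.

The mouse evidence is thin, results vary among labs, and your species, region and ages need their own calibration. Reserve tissue from both age groups and examine some negative contacts by array tomography or serial electron microscopy before quoting absolute numbers.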